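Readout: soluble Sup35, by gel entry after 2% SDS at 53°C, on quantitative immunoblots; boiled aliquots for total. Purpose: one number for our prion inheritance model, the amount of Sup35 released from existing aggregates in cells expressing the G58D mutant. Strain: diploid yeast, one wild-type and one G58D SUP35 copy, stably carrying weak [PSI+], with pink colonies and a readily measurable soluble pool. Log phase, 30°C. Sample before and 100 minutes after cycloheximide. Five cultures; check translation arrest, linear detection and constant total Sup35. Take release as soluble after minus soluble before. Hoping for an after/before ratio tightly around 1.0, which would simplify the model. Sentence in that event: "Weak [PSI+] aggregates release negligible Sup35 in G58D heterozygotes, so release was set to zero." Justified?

Let's see what a ratio of 1.0 would have to mean. Your checks cover continued synthesis, detection out of range and net degradation, and five cultures should give reasonable precision. So suppose the soluble pool really stays flat. The subtraction gives release minus whatever soluble Sup35 joined aggregates during those 100 minutes. To call that release, we need incorporation to be negligible, and none of the checks establishes this. Cycloheximide stops translation, but fibril ends can still recruit protein that has already been made.

Could incorporation be too slow to matter? The strain stably carries [PSI+], so even with G58D present, it must build aggregate as fast as growth dilutes it. With a doubling time of, say, 100 to 150 minutes, net incorporation at the initial rate would amount to roughly half to seven-tenths of the aggregated pool over your interval. That is hardly negligible, and the pink colonies and measurable soluble pool tell us there is still substrate available when the drug goes in.

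Now imagine release really were zero. Synthesis stops, the aggregates keep recruiting, and soluble Sup35 should fall. So your hypothesis actually predicts a ratio below one. A flat pool could instead mean that substantial release is balancing recapture. Alternatively, incorporation might stall under cycloheximide, or much of the remaining soluble protein might be poorly recruited, but neither has been shown, and these blots can't distinguish those cases. More replicates would only make the ambiguous number more precise.

To separate the two flows, you would need to follow protein that started in aggregates, for instance with a pulse-chase label, and fit release and recapture together.

So no, the sentence wouldn't be justified, and I wouldn't set release to zero. I'd write, "Soluble Sup35 showed no net change during 100 minutes of translation arrest," and keep both release and incorporation in the model, using the result to constrain their difference under cycloheximide.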